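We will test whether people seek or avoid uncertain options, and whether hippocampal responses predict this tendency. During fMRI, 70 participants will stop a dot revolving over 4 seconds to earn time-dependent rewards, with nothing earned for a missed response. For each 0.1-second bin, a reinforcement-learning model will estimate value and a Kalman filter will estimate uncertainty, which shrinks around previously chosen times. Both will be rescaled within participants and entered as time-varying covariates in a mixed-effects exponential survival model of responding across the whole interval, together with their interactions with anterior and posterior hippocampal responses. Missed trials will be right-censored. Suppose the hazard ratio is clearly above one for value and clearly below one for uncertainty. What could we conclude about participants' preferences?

The tempting reading is that people favour valuable times and avoid uncertain ones, but consider how a bin becomes uncertain. Uncertainty stays high wherever someone rarely responds, whatever their reason for not responding there.

That matters at the edges of the interval. People can hardly respond in the first few hundred milliseconds, and they have reason to avoid the very end because a miss earns nothing. An exponential model has a constant baseline hazard, so it can attribute this timing structure to your covariates. The early bins are especially influential because nearly every trial passes through them, contributing high uncertainty and almost no responses. Censoring misses does not fix this.

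Simple repetition creates the same pattern elsewhere. Someone who keeps stopping near two seconds out of habit lowers uncertainty there and then responds there again. Your model would call that uncertainty aversion even if uncertainty never entered the decision. Both effects are likely to be substantial, and together they could conceal mild uncertainty seeking.

You could therefore conclude that responses concentrate at higher-valued, previously sampled times, which is consistent with value seeking, but you could not conclude that people avoid uncertainty. The hippocampal interactions inherit that ambiguity. Refit with a flexible baseline hazard, exclude roughly the first second and last half-second, and include distance from recent responses. Then run the analysis on simulated agents with motor delays, deadline caution and repetition but no uncertainty preference. Aversion becomes credible only if your effect survives those adjustments and exceeds what those agents produce.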